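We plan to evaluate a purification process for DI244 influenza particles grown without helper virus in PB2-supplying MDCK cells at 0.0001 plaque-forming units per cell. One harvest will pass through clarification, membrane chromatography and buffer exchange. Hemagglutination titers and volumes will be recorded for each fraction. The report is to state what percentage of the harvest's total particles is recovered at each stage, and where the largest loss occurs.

A production multiplicity this low is a problem when titers are used to match DI244 batches for antiviral activity. Such batches give normal plaque and hemagglutination titers while suppressing standard virus much less, so potency has to be measured by interference at low challenge.

This study, however, follows total particles through the purification of a single harvest. Hemagglutination depends on the particle surface, regardless of which segments are inside. It is the right measurement for this question, and the analysis will proceed as usual.

1. Record the volume of the starting harvest and of every fraction, including flow-through, washes, eluate and permeate. Mix each before sampling, and store all samples alike.

2. Assay the samples together in replicate twofold dilution series, using one red cell preparation. Include buffer-only wells for each process buffer to confirm that the red cells settle normally.

3. Take the reciprocal of the last dilution giving complete agglutination as the titer. Calculate the geometric mean of the replicates, and convert it to hemagglutination units per milliliter.

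4. Multiply this concentration by the fraction's volume to obtain total units. This prevents concentration or dilution from being mistaken for a gain or loss.

5. Calculate stage recovery as 100 times the total units in the retained product, divided by the total units entering that stage. Correct for any volume removed for sampling.

6. Calculate overall recovery as 100 times the final total divided by the harvest total, with the same sampling correction.

7. Sum all outgoing fractions at each stage and compare the sum with the input. This separates particles found in waste from those unaccounted for.

8. Report the spread between replicates, and repeat with finer dilutions wherever a twofold step is too coarse to rank the losses.

We will present the hemagglutination recoveries as the result and optimize the stage with the greatest particle loss first.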